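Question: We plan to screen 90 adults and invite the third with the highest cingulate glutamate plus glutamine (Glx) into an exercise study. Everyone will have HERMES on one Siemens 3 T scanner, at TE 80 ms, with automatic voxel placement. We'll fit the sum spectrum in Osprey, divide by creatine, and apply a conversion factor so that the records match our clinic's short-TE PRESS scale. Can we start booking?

Best answer: Inconsistent voxel positioning is the usual fear in screening, but your automatic placement should keep it small.

I would look harder at using one measurement as a stand-in for another when choosing individuals. A conversion factor moves everyone together and leaves their order untouched. If the stand-in adds its own person-to-person error, some people reach the top on that error alone.

Your stand-in is Glx weakened by a long echo time, which is probably hard to distinguish from overlapping signals, although that explanation is untested. You could invite many people whom PRESS would call ordinary, partly selecting them by spectral linewidth.

Although the sum uses every transient without subtraction, its Glx can vary more between adults than Glx from the GABA difference spectrum, with cingulate coefficients of variation around 19–25% versus 10–17%. Switching spectra won't rescue the screening, because both can rank people poorly against PRESS, with intraclass correlations often below 0.5.

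Add short-TE PRESS in the same voxel and issue invitations from that. Agreement varies between labs, so use the paired scans to check yours. Calculate a consistency intraclass correlation and a Spearman correlation controlling for linewidth, and regress the paired percentage difference on the pair mean to look for level-dependent bias. Screen with HERMES alone in future only if consistency exceeds about 0.75.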